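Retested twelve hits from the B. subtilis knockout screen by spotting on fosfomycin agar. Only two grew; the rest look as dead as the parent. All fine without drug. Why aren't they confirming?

My first suspicion is that the retest is harsher than the screen. A knockout with a modest advantage looks as dead as the parent at a dose well above the MIC, and fosfomycin activity shifts with medium and inoculum. The other strong possibility is that the ten were false positives, because spontaneous fosfomycin resistance arises readily, often through loss of the GlpT transporter, and can carry a strain through a screen.

To tell these apart, spot tenfold dilutions of all twelve and the parent, matched for OD and growth phase, on twofold drug steps from about a quarter of the parent's MIC to eight times it. Use the screen's medium and freshly poured plates, include a glpT knockout if you have one, and read at 24 and 48 hours. A real hit should grow evenly at a dose that stops the parent. Scattered colonies in only the densest spots indicate spontaneous mutants.

If you kept material from the screen, test it beside the library stock. Resistance only in the screen isolate suggests a secondary mutation or a mix-up, so check its identity by PCR. If the screen was pooled or in liquid, small advantages may show only in growth curves or competition against the parent.

Before trusting the two that grew, transform their deletions into a fresh parent and test several transformants, since they could carry glpT mutations too.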